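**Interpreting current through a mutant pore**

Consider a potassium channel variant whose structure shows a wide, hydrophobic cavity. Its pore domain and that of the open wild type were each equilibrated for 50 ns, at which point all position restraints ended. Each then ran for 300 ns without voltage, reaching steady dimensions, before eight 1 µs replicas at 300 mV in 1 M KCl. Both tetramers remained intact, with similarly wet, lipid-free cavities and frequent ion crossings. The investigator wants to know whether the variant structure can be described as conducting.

It can, and the ordinary current calculation is all that remains. A wet, conducting cavity is suspect when the backbone has been held in place during production, because this can block the small inward movement that lets a hydrophobic pore dry. Here the restraints ended with equilibration. The helices were free throughout the later runs, and the variant stayed as wet as the open reference.

For each replica, count complete outward passages and subtract inward ones to obtain N. Calculate I = Ne/t, where e is the elementary charge and t is the time analyzed. Ten net potassium passages per microsecond correspond to about 1.6 pA. Average over the eight replicas for each protein, taking the uncertainty from the variation between replicas. Present the two currents beside the cavity water counts, using the same cavity boundaries for both.

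The appropriate conclusion is that the relaxed variant pore conducts under these conditions and on this timescale. Comparison with the wild type is more informative than the absolute current, which depends on the force field.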